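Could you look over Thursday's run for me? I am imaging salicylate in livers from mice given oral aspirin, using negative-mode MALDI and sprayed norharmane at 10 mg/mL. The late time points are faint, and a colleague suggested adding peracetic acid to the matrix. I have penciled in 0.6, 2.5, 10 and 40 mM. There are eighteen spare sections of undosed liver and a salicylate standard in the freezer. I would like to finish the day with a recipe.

Please change the series to 0, 2, 3.5, 5 and 7 mM. Yours jumps over the likely optimum near 5 mM, where signal can roughly double. Expect little from 1 mM, and less signal at 10 mM than with plain matrix, so you could wrongly dismiss the additive.

Allow three sections per condition. Dry equal droplets of 1 mM salicylate onto them, then spray with identical settings. Divide each condition's mean droplet intensity at m/z 137.02 by the plain-matrix mean, and compare background at m/z 154.97 and 248.96.

Book the polarizing microscope too. Good signal goes with small, uniform crystals, while excess additive makes them coarse and patchy. Look on the liver itself, since crystals grow differently on glass. Keep a concentration with a fine coating and a gain beyond replicate scatter, taking the lower if two tie.

The evidence is limited and the exact peak is unknown, so let your sections decide. Before committing, confirm the fragmentation to m/z 93.03, a blank result in unspotted undosed liver, and no spreading in dosed liver.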